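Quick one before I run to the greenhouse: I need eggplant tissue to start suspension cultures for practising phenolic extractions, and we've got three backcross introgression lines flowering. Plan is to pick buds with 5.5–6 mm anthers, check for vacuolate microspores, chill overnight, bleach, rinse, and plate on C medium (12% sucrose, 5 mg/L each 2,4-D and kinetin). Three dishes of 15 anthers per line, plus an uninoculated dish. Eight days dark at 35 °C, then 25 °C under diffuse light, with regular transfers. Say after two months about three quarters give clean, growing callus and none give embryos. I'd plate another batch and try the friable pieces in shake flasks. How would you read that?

What this outcome means depends on the purpose of the tissue. The recipe is designed to turn eggplant microspores into haploid embryos, and that relies on a responsive genotype and the right developmental stage. Introgression lines may respond poorly, and continued exposure to this much 2,4-D and kinetin favours callus over organized development. An absence of embryos would therefore be unsurprising. It would matter for producing doubled haploids, but extraction practice requires only growing cells.

The origin of the callus is similarly uncertain. Much of it could come from the anther wall, connective tissue or filament stump, even when the microspores were correctly staged. It could also be mixed in ploidy. That would undermine a claim of androgenesis or a genetic comparison among lines, but neither is proposed, and somatic callus can make phenolics perfectly well. Checking ploidy would not change the next step.

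Contamination is a more relevant concern, because liquid culture can reveal microbes that stay inconspicuous on agar. The uninoculated dish checks only the medium and handling, but two months of clean growth through regular transfers is reassuring about the explants themselves. Any remaining contamination would probably show quickly as cloudy flasks, at little cost.

Finally, eggplant tissue browns readily, and callus grown on 12% sucrose may adapt slowly to liquid or fail to disperse. Its phenolic content may also differ from that of fruit. Selecting friable pieces and trying them in flasks is the direct test of suspension growth, while a second batch provides reserve material. A representative phenolic profile is unnecessary for learning the technique.

The sensible reading is that roughly 100 of the 135 anthers have supplied usable starting material, and the missing embryos do not threaten the aim. That reading is quite secure, although suspension growth remains to be seen. Go ahead as planned with the second batch and the shake flasks.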